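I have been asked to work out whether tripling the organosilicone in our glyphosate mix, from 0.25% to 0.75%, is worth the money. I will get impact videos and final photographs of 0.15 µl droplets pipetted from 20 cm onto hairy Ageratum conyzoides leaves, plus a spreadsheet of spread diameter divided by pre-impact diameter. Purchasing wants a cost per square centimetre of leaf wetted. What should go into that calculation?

The spreadsheet ratio would mislead me. For these droplets on this weed, it drops at 0.75% although the wetted area grows by about a tenth to a third, probably because trapped air swells the pre-impact diameter.

I'll look through the videos for bubbles first, since bubbly droplets can also burst into broad footprints. If I find any, I'll try setting those droplets aside, unless our real spray contains them too. Then I'll measure settled areas at matching liquid volume, height and time, and divide each mix's cost per droplet by its mean area.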